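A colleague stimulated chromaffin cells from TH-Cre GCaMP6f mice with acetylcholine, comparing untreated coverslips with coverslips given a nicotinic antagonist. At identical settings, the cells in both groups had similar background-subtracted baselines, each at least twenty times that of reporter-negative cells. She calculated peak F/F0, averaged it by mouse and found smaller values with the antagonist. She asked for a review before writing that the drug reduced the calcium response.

Most people would compare peak F/F0 directly, and here that is right. The ratio becomes misleading when cells express so little indicator that autofluorescence may supply much of F0, as can happen with patchy TH-Cre labeling. Her cells all rest at twenty or more times the reporter-negative level, so autofluorescence contributes at most 5% of baseline, and similarly in both groups. Expression effectively cancels. She should keep her analysis, compare the conditions with mice as replicates, and report the reduced calcium response.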